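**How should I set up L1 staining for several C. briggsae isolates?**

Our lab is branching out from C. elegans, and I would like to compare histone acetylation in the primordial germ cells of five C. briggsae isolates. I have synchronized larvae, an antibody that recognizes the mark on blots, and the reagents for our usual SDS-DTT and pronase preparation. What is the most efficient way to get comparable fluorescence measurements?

**Best answer:** Most people would first optimize pronase time on the reference isolate and copy it to the rest. That can leave some samples impermeable and falsely dim. In C. elegans, L1s of strains with no described cuticle defect may be ready at 7 minutes, need 15–30, or occasionally remain closed at 30. These figures come from one laboratory and are not established for C. briggsae, so pilot all five isolates.

Aim for the same degree of digestion. Use similar small pellets, and put 1–2 µL from each digest under the dissecting microscope every few minutes. Once body fragments and specklike free cells begin accumulating, quench that tube with serum-containing L-15, using 900 µL per 100 µL of digest. Write down its time, wash twice, and fix.

Your pilot should confirm that this endpoint gives stained somatic nuclei and leaves germ cells beside their neighbors. If somatic acetylation is alike across isolates, compare germ-to-soma intensity ratios averaged per worm. An isolate that neither breaks up nor stains tells you nothing about acetylation.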